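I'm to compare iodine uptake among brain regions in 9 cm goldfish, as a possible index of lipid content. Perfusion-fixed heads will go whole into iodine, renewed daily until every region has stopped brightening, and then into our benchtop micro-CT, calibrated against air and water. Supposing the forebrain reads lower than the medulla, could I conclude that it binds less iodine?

Poor penetration is the obvious objection, but staining until every region levels off answers that.

I'm less comfortable that the regions have different neighbours. Anything that absorbs X-rays very strongly strips the softer ones from a mixed beam. What remains is more penetrating than the reconstruction assumes, so material between two such objects comes out too dark.

The forebrain lies near the eyes, and fish lenses happen to take up a great deal of iodine. The medulla is well behind them. I could therefore get a dim forebrain with no difference in binding, and credit to lipid something caused by position. The size of this bias hasn't been measured, and air and water calibration can't repair a local error. I couldn't draw the conclusion.

Both lenses must come out before staining, to prevent their hardening the beam. Keeping the head moist, I'll make a small cut at each corneal margin, sever the suspensory ligament and lens muscle, and lift the lens out without tugging. The eye cups stay, so the optic nerves and brain are undisturbed. The skull can stay closed, since renewed stain reaches a brain this small within days.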